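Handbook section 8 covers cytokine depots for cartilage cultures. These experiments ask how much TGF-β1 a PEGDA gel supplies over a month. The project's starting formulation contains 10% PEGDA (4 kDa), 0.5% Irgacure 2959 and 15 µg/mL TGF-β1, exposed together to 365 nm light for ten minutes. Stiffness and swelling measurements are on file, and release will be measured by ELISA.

The critical detail is that very dilute protein shares the mixture with a photoinitiator. Expect almost none to emerge detectably, probably because radicals damage or anchor it. A looser network helps little.

1. Leave TGF-β1 out during curing, since this matters most. Include 5% 3-sulfopropyl acrylate potassium salt to retain positively charged protein, and exclude oxygen, which inhibits polymerisation.
2. Wash each 100 µL gel for five days in 5 mL PBS at 37 °C to remove residual reagents.
3. Sterilise and rinse three times now, sparing the protein that treatment.
4. Load by diffusion from 500 µL of cytokine, initially 2 µg/mL, for 24 hours at 37 °C.
5. Subtract leftover cytokine and gel-free control losses from the amount offered, because uptake is incomplete.
6. Collect and replace all the serum-containing release medium at each sampling. Divide cumulative collected mass by uptake to obtain the fraction released.
7. Pilot the full month and compare late samples with equally concentrated fresh protein on cells. Prolonged release by this route is established only for IL-4 in vitro.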